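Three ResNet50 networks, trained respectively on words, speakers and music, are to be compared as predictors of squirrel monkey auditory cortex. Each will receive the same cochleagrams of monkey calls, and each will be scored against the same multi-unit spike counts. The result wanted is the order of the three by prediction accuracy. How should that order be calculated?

Each call evokes a series of spike counts y and, in network k, a series of activations. Stack time-lagged copies of those activations into a matrix Xₖ. Treating the counts as a weighted sum of features plus noise leads to ridge regression, which chooses b to minimize

‖y − Xₖb‖² + λ‖b‖².

The score Tₖ is the correlation between predicted and recorded counts on held-out calls. Network 1 outranks network 2 when T₁ − T₂ is positive.

A claim about the contribution of training would need another quantity, Tₖ − U, where U is an untrained score. There the construction of U matters. For this architecture and preparation, shuffled weights score below default-initialized ones, particularly on calls, and inflate the difference.

The requested ordering contains only T₁, T₂ and T₃. Since U appears nowhere, there is no control to rebuild. Use common folds and lags, select λ and the layer within the training data, and order the networks by their mean held-out scores in the ordinary way.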